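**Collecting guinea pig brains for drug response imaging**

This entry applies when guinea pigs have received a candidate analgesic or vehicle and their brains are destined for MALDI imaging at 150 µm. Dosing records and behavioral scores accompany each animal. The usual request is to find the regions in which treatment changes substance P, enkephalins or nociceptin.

Images from directly frozen brains can show peptide-containing regions as empty. Freezing, even at one minute, leaves peptidases capable of acting. Heating first typically strengthens many intact signals about two- to sixfold and can uncover nociceptin.

1. Preheat the conductive stabilizer to 95 °C, so that no brain waits.
2. Load the brain whole and unfrozen, and evacuate the holder to improve heat transfer.
3. Choose the structure-preserving program for fresh tissue to minimize compression.
4. Start within one minute of decapitation, with uniform timing, because unequal delays could mimic drug effects.
5. Run the entire cycle, because the core heats last.
6. Freeze and store at −80 °C to keep the tissue for sectioning.
7. Accept mild flattening, drying and small voids, since 150 µm images tolerate them. Test before imaging much finer.
8. Validate against snap-frozen brains, because the expected gains come from limited rat data. Calculate substance P(1–9) intensity over intact substance P intensity per region. The parent should increase and the fragment decrease, which rules out a simple sensitivity change.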